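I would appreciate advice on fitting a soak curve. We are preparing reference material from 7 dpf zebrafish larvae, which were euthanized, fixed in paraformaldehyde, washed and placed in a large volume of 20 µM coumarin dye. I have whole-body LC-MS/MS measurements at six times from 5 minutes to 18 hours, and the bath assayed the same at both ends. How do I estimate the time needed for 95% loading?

Use the ordinary rise-to-plateau model. It can mislead in living larvae of this age, whose uptake and elimination may change during exposure. With valproate, for instance, live fish may reach only a few percent of the bath at an hour and lose about two thirds of that overnight, although reports are mixed and anyone dosing live fish should check with a time course. Your larvae were fixed before soaking. They have no active metabolism or excretion, and your bath was stable, so you are measuring passive diffusion and partitioning.

Fit C(t) = Css × (1 − exp(−kt)) by nonlinear regression, estimating both Css and k. Leave Css free, since dye partitioning into tissue need not match the bath concentration. The time to 95% loading is ln(20) / k, or about 3 / k.

Inspect the residuals as you would for any fit, and make sure the late points constrain the plateau. If they are still climbing, extend the series. Otherwise, choose a convenient soak somewhat longer than your estimate.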